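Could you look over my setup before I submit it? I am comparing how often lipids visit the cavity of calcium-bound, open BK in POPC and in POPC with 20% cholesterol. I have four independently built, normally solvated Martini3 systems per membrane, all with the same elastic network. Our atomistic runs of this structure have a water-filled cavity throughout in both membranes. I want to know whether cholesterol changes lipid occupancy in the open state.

Pore hydration can govern both lipid entry and its dependence on the membrane. That causes trouble when a pore should dewet, as calcium-free BK does, yet stays wet in Martini3, and it then calls for an added water-excluded condition. Your open cavity stays hydrated atomistically, so ordinary solvation represents the right state.

Submit as planned, for tens of microseconds per membrane. Count water, headgroups, tails and distinct lipids within the same cylinder, and report the cholesterol effect with errors from your four replicas.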